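A microbiologist who sees dark masses in a culture will reasonably suppose that they are biofilm, communities glued together by a secreted matrix. But where viruses are bursting cells, even mutants with no such glue can gather into clumps, and image software credits them with biofilm too.

Protein microscopists have their own version. Filaments of septin, purified from bacteria, can carry neatly repeated knobs that seem to be parts of the protein and are probably stowaway lipid. Both pictures show that something is there while leaving its composition open.

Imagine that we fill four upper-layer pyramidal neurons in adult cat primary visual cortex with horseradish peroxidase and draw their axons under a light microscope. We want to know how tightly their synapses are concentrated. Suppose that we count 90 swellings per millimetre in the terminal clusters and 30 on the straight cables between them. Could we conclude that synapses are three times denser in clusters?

Once again a shape is standing in for a substance, and anything similarly shaped will be added in. True synaptic terminals are the biofilm here, while mitochondria, like the stowaway lipid, make convincing knobs of their own. Because they do so mainly along the cables, the raw ratio understates the concentration.

The cables have fewer swellings, and only about half of those form synapses. The rest contain mitochondria but none of the vesicles that release transmitter. We should therefore multiply the cluster count by about 1 and the cable count by about 0.55, giving 90 against roughly 16.5 synapses per millimetre. Allowing 0.4 to 0.7 for that thinly measured factor, we would report synapses as roughly four to eight times denser in clusters.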